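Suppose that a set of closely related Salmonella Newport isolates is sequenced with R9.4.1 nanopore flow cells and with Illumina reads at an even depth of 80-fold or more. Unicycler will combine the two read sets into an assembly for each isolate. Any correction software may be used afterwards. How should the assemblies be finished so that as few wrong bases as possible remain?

Begin with the reads. Nanopore reads are long enough to span many repeats, but they often misjudge runs of a single base. Illumina reads are accurate, but too short to be placed uniquely in some repeats. Combining them in Unicycler gives Newport assemblies with tens of errors, counting only regions that can be scored reliably.

A polisher edits an assembly according to the reads, and every pass obeys the same balance:

errors after = errors before − errors fixed + errors introduced.

The obvious choice is to polish with the accurate reads alone. In these Newport assemblies, however, the short-read polisher NextPolish still leaves a few dozen errors.

The long-read polisher medaka looks like a worse choice, because it takes the same assemblies to a couple of thousand errors. But if NextPolish comes afterwards, the quantity that matters is different:

final errors = incoming errors that NextPolish fails to fix + errors that NextPolish introduces.

A large incoming count therefore costs little, provided that nearly all of it is fixable. That is the case here. NextPolish clears almost everything medaka leaves, and only a handful of errors remain. Long reads repairing repeats might explain part of the gain, although repeats hold only about a third of Unicycler's errors.

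The balance also shows why the last tool matters. When Pilon finishes these genomes, prior medaka leaves tens of extra errors, and when ntEdit does, it leaves thousands. With no short-read step, all the damage stays.

The procedure follows from this.

1. Assemble each isolate with Unicycler.
2. Confirm that NextPolish or POLCA, which performs about as well, can come last. Omit medaka if only Pilon, ntEdit or nothing can follow.
3. Apply medaka once, with the model for your basecaller, and accept the temporary rise in errors.
4. Apply four rounds of NextPolish or POLCA with the Illumina reads, and use that output as the finished genome.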